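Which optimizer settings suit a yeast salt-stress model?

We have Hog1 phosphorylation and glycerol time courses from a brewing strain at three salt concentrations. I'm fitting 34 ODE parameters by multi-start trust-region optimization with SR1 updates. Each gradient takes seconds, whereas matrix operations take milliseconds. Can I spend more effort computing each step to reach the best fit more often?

Sparse time courses leave flat directions where SR1's curvature can be wrong, even in sign. An exact subproblem solver probably chases those errors, so that extra effort usually buys fewer successes per gradient evaluation.

Choose the two-dimensional solver. It minimizes the quadratic within the radius over the gradient and Newton directions, replacing the latter with the lowest eigenvalue's eigenvector when the matrix is indefinite.

Results elsewhere conflict, so reuse one batch of starts for both solvers. Compare how many finish within two negative log-likelihood units of the joint best, before and after dividing by total gradient evaluations.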